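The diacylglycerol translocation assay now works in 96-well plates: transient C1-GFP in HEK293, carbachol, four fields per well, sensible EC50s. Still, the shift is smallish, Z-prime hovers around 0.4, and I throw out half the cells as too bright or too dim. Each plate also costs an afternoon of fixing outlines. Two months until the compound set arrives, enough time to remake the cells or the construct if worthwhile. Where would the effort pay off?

Put the effort into a stable line carrying your C1-GFP plus a red plasma membrane marker, such as mCherry-CAAX. Uniform expression should recover most discarded cells, while the marker and Hoechst let Cellpose or CellProfiler draw the outlines and report membrane-to-cytosol ratios.

Use lentivirus at an MOI around 0.3, sort a narrow, modestly expressing population, and bank that pool as a fallback. Compare about a dozen clones by Z-prime, aiming above 0.5. Allow six weeks, then run full control plates on three days at your screening DMSO concentration.

I'd leave the C1 domain alone, since your EC50s are sensible and tighter binding can raise resting membrane signal. While the clones grow, optimise the read time, because the carbachol response can fade quickly. If imaging live, normalise each cell to its own baseline.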